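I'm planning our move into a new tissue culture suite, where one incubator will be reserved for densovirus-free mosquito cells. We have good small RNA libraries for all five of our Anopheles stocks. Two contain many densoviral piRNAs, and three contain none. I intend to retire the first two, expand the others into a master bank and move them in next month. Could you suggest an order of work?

Put a direct test of all five stocks ahead of any banking or disposal. Your three candidates currently have undetermined status. Densovirus can persist with abundant small RNAs in one stock and essentially none in another of the same line, however good the libraries. The evidence is too sparse to give odds, but one miss would put infected cells in your bank and clean incubator.

This week, keep the stocks apart and extract DNA and total RNA from each. Run PCR on the DNA for two viral regions and a host gene, including positive and blank reactions. To check for transcripts, repeat on random-primed cDNA from DNase-treated RNA, with controls omitting reverse transcriptase.

For the two piRNA-rich stocks, include targets outside the region producing those reads, since an integrated viral fragment could supply both piRNAs and a PCR band.

Then bank and move only stocks with controlled negative tests, labelled "virus not detected." Keep confirmed positives out even if their libraries had no viral reads, and hold back any whose amplicons disagree. If none qualifies, obtain replacements and test those too.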